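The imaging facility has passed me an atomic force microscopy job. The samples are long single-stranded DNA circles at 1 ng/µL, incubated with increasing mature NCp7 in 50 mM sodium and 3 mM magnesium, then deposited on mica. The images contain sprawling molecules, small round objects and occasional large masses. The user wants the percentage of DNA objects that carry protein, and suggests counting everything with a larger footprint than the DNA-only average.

That cutoff would discard the objects I most need. In dilute samples with magnesium, NCp7 gathers a loose circle into a tight particle, which is why such complexes outrun naked DNA in agarose. Bound molecules can therefore have smaller footprints. The large masses probably arise afterwards, as particles fuse.

I will measure area, height and volume, then sort objects into open coils, compact single particles and aggregates. DNA-only and protein-only images will help me set the boundaries. I will report each class separately, noting that an open coil may still carry some protein and that one aggregate contains several circles.

The DNA amounts to roughly 3 µM nucleotides. I expect the tightest particles around one protein per 8–10 nucleotides, or 0.30–0.38 µM, and more fusion beyond that.

To check, I will request fresh mixtures with both partners diluted equally, which should favour single particles. Buffer, incubation time and DNA stock must match, since low salt, low magnesium, waiting and linear molecules encourage aggregation. A parallel gel should show the fast band.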